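Improving weak natural transformation in Vibrio

When screening Vibrio isolates as editing hosts, inducing V. cholerae tfoX alone can understate their capacity. In weakly transformable V. vulnificus, co-expressing qstR raises transformation over 100-fold. Deleting luxO does the same in quorum-defective V. campbellii.

QstR is needed alongside TfoX and can limit transformation. The strain may natively make too little, or the borrowed TfoX may activate qstR poorly. Neither explanation has been shown, and co-expression suits both.

Each gain is known for one strain, without chitin and with one selected marker. Neither is established for other weak transformers or for multiplex editing. Strong transformers need only tfoX induction. Do not expect co-expression to rescue strains yielding nothing, even if qstR transcripts are low.

1. For weak but detectable transformation, co-express both genes from an IPTG-inducible plasmid such as pCS32 (V. cholerae tfoX, V. campbellii DS40M4 qstR). Keep tfoX, because qstR alone gives very few transformants.

2. Grow and induce at 30°C in LB plus 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl (plain LB for V. cholerae). Try 100 μM IPTG initially.

3. Transform in 28 g/liter Instant Ocean (7 g/liter for V. cholerae) with 300 ng linear donor DNA. Homology arms of 3 kb work in V. campbellii.

4. Divide resistant colonies by viable cells to get the frequency. Report zeros as below detection.

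5. Compare tfoX with tfoX-qstR in independent cultures, including no-DNA and strong-transformer controls. If the gain is large, keep co-expression. If both frequencies are high, use tfoX. If both are low, go to step 6. If both yield nothing, go to step 7. If you cannot compare, default to co-expression.

6. Cure the tfoX plasmid from a copy of the strain and introduce the quorum reporter PluxCDABE-gfp. Dilute 1:5,000, shake overnight at 30°C and read GFP/OD600 against a quorum-proficient strain. If the signal stays low and the LuxR-type regulator is intact, delete luxO and keep inducing tfoX. Expect no gain from deletion when the signal is normal. Even within a species, losing the LuxR-type regulator can abolish transformation or have no significant effect.

7. For remaining failures, a workable approach is to measure competence transcripts with and without induction, since a strain can carry every known competence gene yet fail to induce most. If induction is normal, examine the nuclease Dns. Trying it last is convenient but not proven best, and V. cholerae hapR mutants need dns deletion plus qstR expression for full rescue. If induction broadly fails, either host defects or the borrowed TfoX could be responsible. Try a valued strain's own tfoX first, and change hosts if that also fails.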